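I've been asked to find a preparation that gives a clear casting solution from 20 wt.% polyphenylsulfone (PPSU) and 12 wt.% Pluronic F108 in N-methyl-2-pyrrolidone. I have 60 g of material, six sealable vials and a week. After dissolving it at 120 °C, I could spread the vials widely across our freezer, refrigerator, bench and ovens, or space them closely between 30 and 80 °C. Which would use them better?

The close spacing takes for granted that I know which direction improves mixing. With two polymers in one solvent, I don't: some such blends separate as they get hotter, and a search confined to warm conditions can miss every useful treatment.

F108 is a close relative of F127, which does exactly that with PPSU in this solvent. Its different block lengths could move the boundary, so this is only a suspicion. Still, six cloudy warm vials might make me abandon a workable formulation.

I'll take the wide range. With 10–15 wt.% F127, a 20 wt.% PPSU solution is two-phase from 20 °C to about 200 °C, yet chilling and returning it to room temperature leaves it clear and castable, because it separates again only slowly. I'll therefore hold two sealed vials at about −16 °C, one overnight and one for three days, and the others at 5, 22, 40 and 60 °C. The cold ones will return to 20–25 °C unheated before I judge them. If either clears, I'll time how long it stays clear, and cast within that period on unheated glass.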